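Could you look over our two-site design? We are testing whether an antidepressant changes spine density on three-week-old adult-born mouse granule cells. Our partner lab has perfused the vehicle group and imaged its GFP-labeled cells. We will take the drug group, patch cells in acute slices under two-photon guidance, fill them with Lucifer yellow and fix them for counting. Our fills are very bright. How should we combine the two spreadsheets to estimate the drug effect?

Add a vehicle group at your site before going further. At present, treatment and preparation change together. Immature granule cells can show nearly 45% lower density after slicing and filling, so an inactive drug could appear harmful and a real increase could vanish. Bright dye cannot restore missing spines, and the gains seen in unpatched CA1 neurons after slicing should not be expected in your cells. Here is how I would proceed.

First, ask your partners for a perfused baseline from exactly the cell age and dendritic layer you will sample.

Second, multiply it by 0.56 to forecast your vehicle fills. A baseline of 1.4 spines/µm would predict about 0.78. Sampling uncertainty alone spans factors of roughly 0.4 to 0.75, and you should allow more if your protocol differs, for example by not using ice-cold choline for cutting.

Third, pilot both preparations in vehicle animals, holding time since slicing, filling duration and fixation constant. Replace my factor with your filled mean divided by your perfused mean. Mine has limited support and is not established for mature neurons, other cell types, unpatched cells or injection after fixation.

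Fourth, count spines on unpatched GFP cells in your slices. A deficit against perfused cells points to slicing or fixation, while an additional deficit in fills points to patching or filling. Retraction of young spines is plausible but unproven.

Fifth, estimate the drug-to-vehicle ratio within your preparation, and never pool the spreadsheets' densities. Have your partners add a drug group so you can check whether the ratios agree. Expect your absolute difference to be about half theirs, and choose animal numbers accordingly.

Finally, assess visibility using the same marker at comparable brightness in both groups. Faint GFP can hide spines, whereas low counts in brilliant fills suggest a preparation effect.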